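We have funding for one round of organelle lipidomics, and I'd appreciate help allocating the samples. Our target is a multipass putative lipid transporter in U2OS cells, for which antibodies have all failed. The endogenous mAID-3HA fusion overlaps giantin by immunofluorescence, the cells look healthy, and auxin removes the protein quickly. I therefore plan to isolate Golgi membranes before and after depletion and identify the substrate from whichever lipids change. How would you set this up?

Hold the lipidomics until a separate knock-in, tagged only with 3HA, has told you which organelle to isolate. Your choice of Golgi rests entirely on the degron fusion, which could be collecting there while a barely visible fraction does the job elsewhere. The cells would look fine, and you would spend the budget on the wrong membrane. This behavior is not widely documented, and its cause and frequency are uncertain, but you can test for it.

First, return to the original parent and guide. Use a donor that lacks mAID but retains the same arms, linker and untranslated region. Locate that protein with compartment markers, sampling different cell-cycle stages. If its residence is transient, harvest time will matter too.

Second, photograph several clones of each line without auxin, including Golgi and endoplasmic reticulum co-stains. Remove background and compute, per cell, the HA within a marker's outline divided by all HA. Look for a shift larger than the differences among clones, and use longer exposures to seek fusion protein at the small tag's destination. Load both lysates on one gel, where altered proportions of long and short forms, beyond the expected mass offset, would hint at disturbed processing.

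Third, choose the organelle, giving the small tag provisional priority. Corroborate it by moving the epitope or by proteomics of untagged cell fractions, particularly if the answer is still Golgi or is endoplasmic reticulum.

Fourth, establish that the degron line is fit for depletion. Misplacement is acceptable if it behaves normally untreated, loses the protein efficiently and is rescued by transporter lacking the degron. Check the phenotype with CRISPR interference. If it does not qualify, shift the degron or adopt another system.

Finally, divide your replicates among degron and parental cells, each with and without auxin. The fusion may alter lipids before any depletion, and a simple before-and-after design would hide that while also confusing auxin's effects with transporter loss.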